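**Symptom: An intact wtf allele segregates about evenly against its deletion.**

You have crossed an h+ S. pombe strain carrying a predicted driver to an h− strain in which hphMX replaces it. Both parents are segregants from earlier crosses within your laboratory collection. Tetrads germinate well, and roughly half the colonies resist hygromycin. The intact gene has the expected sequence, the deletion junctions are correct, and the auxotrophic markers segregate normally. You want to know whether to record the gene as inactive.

**Possible cause:** Both parents may have inherited a paralog that gene conversion turned into an antidote during an earlier cross. Every spore would then be protected, and none of your checks would reveal it.

**Action:** Do not record the gene as inactive yet.

1. List the paralogs whose proteins most resemble its poison, including inexact matches. Start with those lacking the short poison transcript or its start codon near exon 2.
2. Amplify them from both parents with primers in unique flanks, and Sanger-sequence them end to end. Gels miss substitutions, and short reads can be misassigned.
3. Align the alleles with each other, the reference and the driver. Inspect the last exon, the C terminus and the repeats, since one seven-residue repeat can matter.
4. Delete any suspect locus in both parents, or substitute verified stocks, and repeat alongside the original cross.

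**Interpretation:** Drive that returns after deletion supports suppression. The frequency of this fault is unknown, and unrelated suppressors escape the screen. If segregation stays even, compare a single integrated copy with an empty vector in a divergent isolate.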